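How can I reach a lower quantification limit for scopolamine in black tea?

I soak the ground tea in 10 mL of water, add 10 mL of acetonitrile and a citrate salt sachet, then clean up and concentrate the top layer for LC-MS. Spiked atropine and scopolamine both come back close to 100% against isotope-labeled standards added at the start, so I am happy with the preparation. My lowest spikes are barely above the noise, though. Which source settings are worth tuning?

**Best answer**

Good recoveries and tiny peaks occur together when analyte and labeled standard disappear in the same proportion. Their ratio survives even if little of either reaches the detector.

Before touching the source, suspect your soak. A base has an uncharged fraction of 1/(1 + 10^(pKa − pH)). With pKa values near 7.6 for scopolamine and 9.8 for atropine, less than 1% of either is neutral in citrate at pH 5 to 5.5. Much of your spike is probably going out with the aqueous layer. Water may also draw out more compounds that suppress ionization.

**Leave the water out.** Put the labeled standards on 2.5 g of dry tea, pour on 20 mL of acetonitrile, vortex for a minute and give it half an hour on a shaker. Then add about 1.6 g of your salts (magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate, 4:1:1:0.5). Vortex for a minute more and centrifuge for five minutes at around 3,600 × g. Treat 6 mL with 150 mg of primary secondary amine plus 900 mg of magnesium sulfate and centrifuge again. Blow down 5 mL with nitrogen at 40 °C, dissolve it in 250 µL of methanol and filter.

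This advice has only modest backing, from green tea, so run a soaked version alongside with the same amount of acetonitrile. For both, collect uncorrected areas for blank tea spiked at the start (A), blank extract spiked at the end (B) and the equivalent standard in solvent (C). A low A/B means preparation losses, while a low B/C means suppression. Bring back the soak only if it earns its place.

Also test a reference or naturally contaminated tea against an acidified aqueous methanol extract. Spikes cannot tell you whether the solvent reaches alkaloids buried in stray plant pieces.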